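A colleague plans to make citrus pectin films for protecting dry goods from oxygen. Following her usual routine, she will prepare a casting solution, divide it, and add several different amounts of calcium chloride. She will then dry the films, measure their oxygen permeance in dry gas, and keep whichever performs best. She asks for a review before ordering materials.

An oxygen permeance reading reflects both how thick a film is and how easily gas moves through the dried polymer. The latter depends on which calcium salt went in. With calcium held equal, propionate or acetate yields a less permeable dry film than chloride does. These salts make the casting solution less acidic, and one possible explanation is that more of the pectin is then ionized and available for crosslinking.

Her series contains only chloride, so it cannot reveal this improvement, and her highest doses may simply crack.

I recommend that she also order calcium propionate, or acetate failing that, and substitute it mole for mole. In a blend containing 3.0 g pectin, 1.9 mmol is a suitable amount. Not every lab gets the same result, so she should cast four or more independent films with each salt and compare permeance times thickness at the humidity of use. If they look alike, she should exclude film defects, leaks and the detection limit before settling on chloride. If the new salt wins by more than the replicates vary, she should adopt it.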